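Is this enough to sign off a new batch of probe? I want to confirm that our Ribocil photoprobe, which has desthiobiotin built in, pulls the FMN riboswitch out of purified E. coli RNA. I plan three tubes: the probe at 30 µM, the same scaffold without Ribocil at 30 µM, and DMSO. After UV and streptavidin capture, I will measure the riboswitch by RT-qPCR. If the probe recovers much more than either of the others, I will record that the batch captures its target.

Yes, that is enough for the claim you want to make.

Built-in desthiobiotin causes trouble when people use such a probe to discover targets, or treat competition by free ligand as evidence of a clean pulldown. These probes can bring down substantial unrelated RNA while still passing competition, and can miss a target in sequencing. For discovery, you would crosslink an alkyne probe, click on the tag afterwards and compare with a matched ligand-free probe.

You are measuring one known target by RT-qPCR, and your second tube contains the scaffold without Ribocil at the same dose. Whatever the tag, linker and diazirine capture by themselves will show up in that tube. Riboswitch recovery well above it therefore depends on the ligand, whatever causes the background. Pretagged probes also recover this target about as well as their alkyne counterparts, so you have no reason to make a new compound.

Run the three tubes in replicate, express riboswitch recovery relative to the ligand-free scaffold, and sign off the batch if it is clearly higher.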